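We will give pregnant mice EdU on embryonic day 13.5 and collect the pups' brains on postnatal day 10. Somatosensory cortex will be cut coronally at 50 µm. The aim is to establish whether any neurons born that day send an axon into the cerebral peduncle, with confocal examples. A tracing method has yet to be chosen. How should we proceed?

Comment: A small injection will leave some projecting cells unmarked, and such omissions distort any census that classifies the leftovers. Subcortical tracing misses the non-callosal day 12.5 cohort, for instance, so calling untraced neurons intra-telencephalic can reverse the apparent birth order. That census requires callosal saturation before pruning.

Your question is only whether such neurons exist. Missed cells cannot cancel genuine positives, and this route labels your cohort well. Use ordinary retrograde tracing.

1. Inject about 28 nl of fluorescent tracer into the peduncle on postnatal day 5.
2. Confirm placement at harvest.
3. Image the same side's cortex, documenting EdU-positive nuclei within traced somata in several pups.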